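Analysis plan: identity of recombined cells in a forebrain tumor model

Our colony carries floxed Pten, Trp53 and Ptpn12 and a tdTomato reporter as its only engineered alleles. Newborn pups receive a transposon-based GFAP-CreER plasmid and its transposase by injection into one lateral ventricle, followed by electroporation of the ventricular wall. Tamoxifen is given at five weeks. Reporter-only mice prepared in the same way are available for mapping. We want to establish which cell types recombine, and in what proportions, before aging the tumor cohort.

The standard approach is to co-stain for the lineages the promoter is expected to reach, and its weakness is that it cannot identify cells outside that panel. This matters when GFAP-CreER is inherited and therefore present in every tissue. At least one such line recombines in a few skin endothelial cells, which is enough to give angiosarcoma in nearly all mice lacking these three genes. Mapping an inherited driver consequently calls for CD31 staining and a deliberate search of skin vessels.

Our mice inherit no Cre. The driver enters cells lining one ventricle and passes to their descendants, so skin endothelium has no recombinase for tamoxifen to activate. The standard brain panel is appropriate, and we will proceed as follows.

1. Electroporated reporter mice will receive the tumor cohort's tamoxifen regimen. Electroporated littermates given vehicle will show how much recombination occurs without induction.

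2. Brains will be collected one week after the last dose. We will cut serial coronal sections from the olfactory bulb through the hippocampus and sample them at fixed intervals from a random start.

3. Adjacent series will be stained for GFAP and ALDH1L1 to identify astrocytes, SOX2 and nestin for progenitors, OLIG2 for the oligodendrocyte lineage, and NeuN for neurons. Position and morphology will help resolve cells with shared markers.

4. A scorer unaware of treatment will locate tdTomato-positive cell bodies and assign their identities in confocal stacks. Cells matching no marker will be reported as unassigned.

5. For each region, we will divide the labeled cells of each type by all labeled cells, and also report labeled cell density. Values will be calculated per mouse and summarized with confidence intervals across mice.

6. In a few induced animals carrying the floxed genes, PCR on tissue from the electroporated region will test recombination of all three.

The tumor cohort will proceed once labeling of the intended cells is reproducible and clearly exceeds that in vehicle controls.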